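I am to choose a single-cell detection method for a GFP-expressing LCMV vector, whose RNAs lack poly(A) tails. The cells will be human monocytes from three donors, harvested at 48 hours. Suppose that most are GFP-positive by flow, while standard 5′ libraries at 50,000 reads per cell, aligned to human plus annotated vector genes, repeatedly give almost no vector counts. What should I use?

A target without the primer's intended site can still be captured, so I wouldn't normally redesign on that ground alone. Oligo-dT ordinarily finds this vector's RNA in about a third of monocytes after a day, possibly by internal priming, and the signal only needs a suitable reference to appear.

But that argument requires an overlooked signal. Here the vector genes are already being counted, depth is ample, and flow independently shows infection. Realigning has nothing left to uncover. This is the case for which custom primers should be reserved, so I'll add vector-specific reverse transcription primers alongside oligo-dT and proceed with those.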